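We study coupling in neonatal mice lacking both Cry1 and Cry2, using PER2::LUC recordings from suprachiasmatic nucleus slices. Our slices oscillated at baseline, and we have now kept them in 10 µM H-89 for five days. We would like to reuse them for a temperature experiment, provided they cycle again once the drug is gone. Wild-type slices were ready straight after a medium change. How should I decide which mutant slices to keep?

Rhythms in slices without working cellular clocks arise from coupling, and that network may not restart when a reversible drug is removed. After prolonged H-89, Bmal1-null slices usually need two washouts, although wild types need one. Whether Cry mutants do too is unknown, so check before discarding any. Transfer to drug-free medium, record for three to seven days, then transfer again and record for at least another week. Treat vehicle controls identically. Keep slices showing repeated peaks spaced like their own baseline, and note which transfer restored them.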